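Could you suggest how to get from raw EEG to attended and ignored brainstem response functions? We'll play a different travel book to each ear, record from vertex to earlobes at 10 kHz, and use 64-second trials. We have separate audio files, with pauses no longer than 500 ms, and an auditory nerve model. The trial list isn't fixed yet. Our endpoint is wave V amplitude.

Start from the fact that your sound keeps stopping and restarting. Transitions like these can recruit responses far bigger and longer than the one being sought, and deconvolution smears them both forwards and backwards in lag. A brief latency then says little about origin.

With your books, pauses at the 500 ms limit still evoke cortical offset and onset responses, whose size depends on which book is followed. The resulting slow shift crosses zero lag and puts the two wave Vs on different footings, so you might announce a brainstem effect that isn't there.

Build the trial list so that the very same passages are attended and ignored, with order counterbalanced. Swapping narrators isn't enough, because one reader's stories can differ substantially in response. Filter causally at 30–2000 Hz, epoch, and correct clock drift. Next, zero the EEG during every silence over 490 ms in either file, even while the other ear receives speech. Don't cut those samples out, as the timing must be preserved. Deconvolve both regressors against this masked EEG, and measure wave V once the traces coincide at negative lags.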